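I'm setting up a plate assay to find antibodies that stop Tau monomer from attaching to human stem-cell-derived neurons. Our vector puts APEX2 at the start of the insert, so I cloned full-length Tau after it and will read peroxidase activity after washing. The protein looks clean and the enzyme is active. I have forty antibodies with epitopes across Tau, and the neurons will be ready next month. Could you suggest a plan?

A screen run now could report that none of your antibodies blocks attachment, simply because the probe never attached. APEX2 on Tau's N-terminus can reduce cell binding to background although the heparan sulfate-binding repeats are unchanged. It seems to shield another binding region at that end.

Use this month to clone Tau with APEX2 at its C-terminus, rather than hoping a higher dose will help. Compare that protein, your present one and free enzyme on neuroblastoma cells, using equimolar series from below to above 200 nM. Allow 30 minutes at 4 °C in serum-free medium, then rinse cold. Divide each reading by that preparation's specific activity and subtract the corresponding free enzyme value.

Screen with the fusion whose corrected signal grows with concentration, which I expect to be the new one. If neither responds, blot for binding of untagged Tau. The orientation effect is not established in your neurons, so repeat a small titration there first. Finally, confirm blocking antibodies against Tau that carries no enzyme.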